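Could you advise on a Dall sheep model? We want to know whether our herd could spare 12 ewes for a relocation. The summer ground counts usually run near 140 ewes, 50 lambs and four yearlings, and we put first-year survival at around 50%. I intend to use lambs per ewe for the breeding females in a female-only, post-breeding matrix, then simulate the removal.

Four yearlings is far below the 25 or so that your lambs should leave. Such gaps are familiar in desert bighorn, but for Dall sheep you need to confirm one in your own records, year by year and allowing for coverage.

If it holds, divide lambs by ewes plus every yearling to get R, here 50/144, or about 0.35. Give adult females R and yearling females 2R, each multiplied by 0.5 for female lambs. Doubling accounts for the young males in the denominator, and using adults alone would return too few lambs. The recovery is exact if both yearling sexes enter equally and your modeled yearling share equals the surveyed one. Nobody can yet promise better growth predictions, so test them against future herd estimates.

Why would yearlings vanish from the counts? Most likely, observers write down a varying share of both sexes as ewes. They could also be scarce or overlooked, or the males could be listed as rams.

Photograph some groups to check the males. If they enter the denominator and the gap persists, evaluate the relocation using R and 2R.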